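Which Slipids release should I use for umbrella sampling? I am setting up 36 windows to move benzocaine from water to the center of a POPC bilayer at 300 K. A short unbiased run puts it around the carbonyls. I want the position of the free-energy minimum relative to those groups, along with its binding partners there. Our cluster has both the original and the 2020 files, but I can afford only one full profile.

Most people would confirm the area per lipid and then take the 2020 files for their better headgroup and glycerol order. However, the areas are practically identical, and the refit makes sn-1 order errors about four times larger. It also erases the depth difference between the esters, which are your landmarks.

Spend a little of your allocation on two plain bilayers that differ only in release. For individual hydrogens, evaluate S = ⟨3cos²θ − 1⟩/2, where θ is the C–H angle to the normal. Score each chain against NMR apart from the headgroup and glycerol, because pooling lets gains mask losses. See whether the two hydrogens on sn-1 C2 or C3 disagree by more than 0.02. Then measure ester distances from the center and require |z(sn-2)| − |z(sn-1)| to be positive beyond its block error.

These checks should send your full profile to the original files, whose weak point is glycerol detail. The depth criterion comes from structural reasoning, and benzocaine's response is untested, so rerun the windows around the minimum with 2020 before claiming chain-specific partners.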